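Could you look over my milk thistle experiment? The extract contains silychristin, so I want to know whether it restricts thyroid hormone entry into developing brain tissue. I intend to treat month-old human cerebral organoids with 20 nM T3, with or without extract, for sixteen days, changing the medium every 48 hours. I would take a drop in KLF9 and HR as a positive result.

Don't require that drop. On this schedule silychristin itself raises those transcripts, perhaps by sparing T3 between feeds, and so resembles the breakdown inhibitor iopanoic acid.

Run both compounds beside your extract, and measure T3 in the final spent medium against organoid-free wells. Both reduce hormone loss. Then measure 3,3′-T2 and 3′-T1 by LC-MS/MS: silychristin leaves T2 near 40% of the pair, whereas iopanoic acid takes it past 90%. An extract matching silychristin would hint at a transport effect. Call the extract active if it reduces T3 loss without harming viability.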